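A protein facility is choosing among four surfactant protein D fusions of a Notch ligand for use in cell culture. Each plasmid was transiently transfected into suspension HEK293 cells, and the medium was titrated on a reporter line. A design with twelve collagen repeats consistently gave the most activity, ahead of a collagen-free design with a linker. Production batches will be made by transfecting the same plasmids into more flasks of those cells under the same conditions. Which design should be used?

Activity per volume is approximately A = C × S, where C is secreted concentration and S is activity per unit protein. For two designs, A₁/A₂ = (C₁/C₂) × (S₁/S₂), so a ranking carries over when both ratios hold.

Moving a cassette from a plasmid into a poxvirus genome can selectively lower C for collagen-containing fusions, which justifies building a collagen-free recombinant too. Here, production uses the very transfection process that was screened, with no viral genome involved. Neither ratio has a reason to shift. The facility should proceed with the twelve-repeat winner.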